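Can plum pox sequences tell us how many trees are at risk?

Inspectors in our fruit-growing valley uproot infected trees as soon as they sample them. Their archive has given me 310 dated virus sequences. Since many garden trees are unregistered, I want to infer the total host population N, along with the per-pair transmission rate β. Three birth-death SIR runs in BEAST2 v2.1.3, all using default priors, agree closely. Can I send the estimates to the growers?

**Accepted answer**

Get a second estimate first. Agreeing runs can still put N roughly fivefold high and β roughly tenfold low. Kernel-based approximate Bayesian computation generally does better on those two, but worse on removal and sampling, so retain your existing values for those rates.

Root and date a bifurcating maximum-likelihood phylogeny. Simulate ten phylogenies per proposal, randomly reduced to 310 tips. Ladderize them all and rescale each to a mean branch length of one.

The kernel K totals Δ = 0.35·exp(−d²/2)·(1 + Δleft)(1 + Δright) across internal-node pairs between two phylogenies, where d² totals squared differences in corresponding child branch lengths. Tips and unlike child configurations contribute zero. Your score k is the average of K(A,B)/√[K(A,A)K(B,B)].

Using flat priors and symmetric moves, take 10,000 steps with acceptance probability min(1, exp[2(k_new − k_old)/τ]), where τ = 0.01 + 0.01·exp(−0.0025t) at step t.

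Not everyone finds this bias, and orchards may violate the even mixing both methods assume. Simulate alignments for a valley like yours and see which pipeline returns your inputs.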